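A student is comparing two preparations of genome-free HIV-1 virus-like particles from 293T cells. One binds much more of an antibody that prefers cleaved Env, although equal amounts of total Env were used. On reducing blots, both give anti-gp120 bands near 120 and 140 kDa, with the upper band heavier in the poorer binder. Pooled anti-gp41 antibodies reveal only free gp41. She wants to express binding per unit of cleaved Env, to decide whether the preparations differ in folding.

A blot shows a protein only when the antibody recognizes that particular form. Cleavage turns gp160 into gp120 and gp41, so a reduced sample contains C units of each product and U units of precursor, ignoring shedding.

The pool gives signals aC for free gp41 and bU for precursor. A large a does not guarantee a large b, so a blank cannot establish that U is zero. Nor can mobility, since gp160 can run near 140 kDa.

The upper band is therefore probable precursor. Evidence for such pool failures is limited, so test it with 2 µg/ml 2F5, provided its membrane-proximal external region epitope is present. Include Env-free particles and comparable gp160, which must stain. Faint specific staining of only the upper band supports the assignment, as do preferential GNA lectin binding and complete PNGase F digestion to 60 and 90 kDa.

Anti-gp120 recognizes both forms, so its unsaturated, background-corrected signals give C/(C + U) ≈ lower/(lower + upper). Divide each binding value by this fraction. If the gap closes, cleavage could explain it without a separate folding defect.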